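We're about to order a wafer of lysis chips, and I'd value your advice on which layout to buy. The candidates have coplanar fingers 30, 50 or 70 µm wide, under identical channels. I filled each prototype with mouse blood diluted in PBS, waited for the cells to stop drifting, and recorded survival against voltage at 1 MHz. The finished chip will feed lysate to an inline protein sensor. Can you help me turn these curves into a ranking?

Survival curves from resting cells largely reflect how well a layout shelters them. In PBS at 1 MHz, negative dielectrophoresis steers cells onto the finger midlines, away from the damaging edges. In service, flow will carry them across those edges, so both the required voltages and their order could change.

Retest the prototypes before ordering. Divide your sensor's required flow rate by channel width and height, and choose speeds bracketing that result. At each speed, establish a steady stream of intact cells, then apply your top voltage without stopping the pump. After several channel transits, look for an outlet free of moving cells while the inlet remains busy. Make sure cells aren't being retained on the fingers and that they come back with the power off. Cool the chip and step down by about a volt until clearing fails.

Rank the layouts by their lowest clearing voltage at your working speed, excluding runs whose outlets approach 50 °C. Visual scoring can overlook a few survivors, so verify the winner with an effluent count.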